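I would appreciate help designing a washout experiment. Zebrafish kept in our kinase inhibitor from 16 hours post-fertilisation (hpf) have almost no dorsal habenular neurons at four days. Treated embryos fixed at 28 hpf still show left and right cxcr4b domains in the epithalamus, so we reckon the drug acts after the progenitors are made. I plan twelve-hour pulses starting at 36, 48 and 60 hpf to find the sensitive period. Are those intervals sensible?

All three pulses could come too late. The paired domains you saw are chiefly projection neurons of the pineal, which also express cxcr4b and can remain when habenular progenitors are entirely missing. Even untreated embryos at 28 hpf have only a few positive habenular cells on the left, or none. Your images therefore leave the timing of the defect open.

Settle that with your existing continuous treatment first.

1. Fix treated and vehicle siblings at about 36 hpf for cxcr4b. This change matters most, because the normal habenular signal is strong by then. Require it in essentially every stage-matched control.
2. Use fluorescent hybridisation with HuC/D antibody and DAPI, and collect confocal sections from the dorsal side. Draw the pineal boundary, then record left and right habenular expression individually. Position must decide identity, as both organs contain HuC/D-positive neurons.
3. Stain another batch for brn3a at 48 hpf to detect post-mitotic habenular neurons, keeping tectal signal out of the score.
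4. Verify that cxcr4b remains in the retina, brn3a in the tectum and HuC/D in the pineal. That makes technical failure or a global block of neurogenesis unlikely, although a drug could affect the pineal too.
5. For partial losses, use DAPI to judge whether the territory has shrunk or its cells express less. Inspect pax6a, neurog1 and neurod4 inside it, because their wide expression can disguise a local deficit.

If both habenular markers disappear, place your pulses between 16 and 36 hpf, keeping a later one for comparison. Extra stages and assays will be needed to separate failed specification from delay or death. If cxcr4b is normal but brn3a falls, your later pulses are reasonable, with an early one as a check.

The staging assumes 28.5°C and has only modest support, so verify it in your controls and compensate if the inhibitor slows development.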